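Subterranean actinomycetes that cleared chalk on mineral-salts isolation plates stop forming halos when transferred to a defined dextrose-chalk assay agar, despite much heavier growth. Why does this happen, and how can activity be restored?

The dextrose is most likely suppressing the activity, so return the strains to the original mineral-salts chalk agar with no added sugar. On minimal media, glucose can suppress clearing by cave Streptomyces even while supporting far more biomass. The mechanism is unknown. Dissolution may be part of a scavenging metabolism that is subject to catabolite repression, although loss of halos alone does not prove it.

To test your strains, add 0, 0.1, 1 and 10 g/l dextrose to the isolation recipe, keeping the chalk, agar brand and depth identical, and run the assay agar with and without dextrose alongside. Spot washed spores or mycelium from the earliest stock, incubate at the isolation temperature, and read weekly for four to six weeks. Halos that fade as sugar rises confirm the dextrose effect.

If sugar is not the explanation, consider these in order:

- The nitrogen source may have changed. Ammonium uptake acidifies, whereas nitrate use and amino acid breakdown raise pH. Suspect this if the assay base fails at both sugar levels and the agar beside colonies is alkaline, and restore the original source.
- The assay agar may conceal dissolution. Extra phosphate buffers acid and precipitates calcium, and deep or heavily chalked plates clear slowly. Use thin plates with 1 to 2 g/l fine chalk and under about 0.5 mM phosphate.
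- Purification may have removed an active partner, or subculturing selected an inactive variant. This becomes likely if the original medium also fails. Go back to the earliest stock or isolation plate, and test several colonies singly and with their former neighbours.

Scrape off heavy growth before scoring a negative, since it can cover a small clear zone. If plates remain ambiguous, measure calcium release in lean liquid medium against sterile controls.

Once halos return, freeze stocks in 20% glycerol and keep working cultures on mineral-salts chalk agar. Sugar-free dilute nutrient agar is no substitute, since it tends not to clear, probably because its amino acids yield ammonia. Expect thin growth, and resist enriching the medium to improve it.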